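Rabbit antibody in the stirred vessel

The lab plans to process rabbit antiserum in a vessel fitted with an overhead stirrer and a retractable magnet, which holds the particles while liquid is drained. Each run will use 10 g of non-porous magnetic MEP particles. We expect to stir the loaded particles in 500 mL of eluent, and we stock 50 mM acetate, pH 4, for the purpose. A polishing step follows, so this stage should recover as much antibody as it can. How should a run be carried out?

1. Choose the acetate strength before committing a full batch. Ten grams in 500 mL is 20 mg/mL, at which the stock buffer brings off under a fifth of the bound antibody in one step. At the same pH, 0.5 M brings off about three-quarters. Experience differs among laboratories, so make the choice with the samples in step 4.
2. Prepare the stronger eluent with roughly 0.08 M sodium acetate and 0.42 M acetic acid, then adjust it to pH 4. Stop at 0.5 M, because elution with 1 M gives no purification and its eluates develop a precipitate on freezing and thawing.
3. Stir the particles at about 25 mg/mL with clarified 10% (v/v) antiserum in 50 mM Tris-HCl, pH 8, for ten minutes at room temperature. Add no salt, as it lowers binding. Capture, drain, and wash for 30 seconds in the same buffer.
4. Withdraw two equal samples and elute them at 20 mg/mL, one in each acetate buffer. Measure pH, purity and antibody, using a specific assay so that released albumin is not mistaken for yield. Plan for the polishing step to receive material about 75% pure from strong buffer, compared with over 90% from weak.
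5. Use the stock buffer if it recovers enough, since it gives the cleaner product. If it doesn't, take 0.5 M in preference to a more acidic eluent. Where the weak eluate reads well above pH 4, you can also try titrating that slurry to 4. If neither approach works, dilute the particles and resuspend them fully.
6. Retract the magnet, stir in 500 mL of the chosen eluent for ten minutes, then capture and drain. Do not economise on volume, because at 60 mg/mL one strong elution leaves around half the antibody bound.
7. When using 0.5 M, repeat with a fresh 500 mL to collect more of what remains. Send both eluates on for polishing.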